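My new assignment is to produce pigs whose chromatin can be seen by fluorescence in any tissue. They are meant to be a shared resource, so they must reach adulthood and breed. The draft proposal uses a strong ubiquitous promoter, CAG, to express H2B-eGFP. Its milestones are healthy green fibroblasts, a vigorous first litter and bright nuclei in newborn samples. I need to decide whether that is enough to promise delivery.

Declaring success at birth could mean handing over a line that becomes lame and ataxic at three to five months. With this construct, pigs can meet every milestone on my list and still develop severe axonal degeneration. The likeliest culprit is too much tagged histone, though the cause isn't settled and no safe level is established.

So I'll borrow beta-actin's own promoter, accepting about half the signal, which is still ample. I'll cut its 3′ untranslated region with Cas9 and add an internal ribosome entry site followed by porcine H2B-eGFP, from a circular, promoterless, marker-free donor with arms near 1 kb. Actin keeps its coding sequence, stop codon and polyadenylation signal. After sorting fetal fibroblasts at about day four, I'll clone from evenly fluorescent single-cell colonies with both junctions correct and one allele untouched.

My milestones change too. I want GFP matching DAPI in frozen tissues, and normal gait in two generations well past five months, before the herd grows. Heterozygotes can stay healthy and breed, but homozygotes are an unknown, so mates will be wild type.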